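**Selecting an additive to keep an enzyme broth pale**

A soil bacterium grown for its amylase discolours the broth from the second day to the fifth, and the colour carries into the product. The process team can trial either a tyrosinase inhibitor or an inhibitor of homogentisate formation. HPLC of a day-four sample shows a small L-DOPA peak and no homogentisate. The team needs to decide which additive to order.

**Likely problem:** Day four is too late to guide this choice. Homogentisate can be almost exhausted early in darkening, and L-DOPA alone does not identify the pigment's source.

**Action:** Before ordering, sample a new batch at the very first browning. Remove the cells, add 100 µL of glacial acetic acid per mL, recentrifuge and freeze until HPLC. The window is poorly established outside *Aeromonas*, so include samples no more than 12 h before and after the onset. If spiking with standard confirms homogentisate, trial the inhibitor of its formation first.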